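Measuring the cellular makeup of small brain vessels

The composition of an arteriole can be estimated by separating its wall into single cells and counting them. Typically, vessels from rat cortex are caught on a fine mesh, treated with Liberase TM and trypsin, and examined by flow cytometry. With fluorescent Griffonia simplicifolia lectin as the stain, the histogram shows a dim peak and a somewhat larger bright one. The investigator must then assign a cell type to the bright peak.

In these rat digests, the lectin binds vascular smooth muscle and spares CD31-positive endothelium. A bright peak holding roughly 55–60% of cells is thus probably muscle. Borrowing the endothelial interpretation from mouse brain would misname it and inflate the endothelial estimate about twofold or more.

Report the peak as presumptive smooth muscle, and measure endothelium with CD31. Because laboratories have obtained mixed results, verify by co-staining that the two labels fall on different cells. If they overlap substantially, lectin alone cannot assign identity. Confirm by testing sorted cells for Acta2 and Myh11 enrichment.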